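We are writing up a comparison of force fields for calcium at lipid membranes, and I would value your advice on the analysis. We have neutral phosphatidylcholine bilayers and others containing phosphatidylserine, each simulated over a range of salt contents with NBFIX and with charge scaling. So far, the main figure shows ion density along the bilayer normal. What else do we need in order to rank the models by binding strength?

Your main figure should show directly coordinated ions per lipid versus bulk concentration. Density curves merge coordinated ions with hydrated neighbors at equal depth, hiding the very distinction that NBFIX affects.

First, define the sites as phosphate and ester carbonyl oxygens, together with carboxylate oxygens wherever serine headgroups occur. Next, score each calcium as bound or unbound in every frame, according to whether its shortest periodic distance to a site is under about 0.325 nm. Confirm that boundary from each model's first radial distribution minimum. Average the number bound and normalize by the full lipid count.

Place each run at its own bulk concentration, 55.5 M times the ion-to-water ratio in the remotest solvent, because stronger binding drains the solution further. Inspect contact lifetimes for repeated exchange.

Finally, rank the models separately for each membrane. NBFIX should bind much less on phosphatidylcholine. With phosphatidylserine, it can match or exceed charge scaling, and the evidence is too limited for a general rule, so rely on your curves at matched concentration.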